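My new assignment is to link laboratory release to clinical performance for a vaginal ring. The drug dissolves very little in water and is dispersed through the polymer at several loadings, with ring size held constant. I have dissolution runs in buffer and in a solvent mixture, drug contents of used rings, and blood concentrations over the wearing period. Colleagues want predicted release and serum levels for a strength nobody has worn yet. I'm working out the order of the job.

I need to know what limits release during wear before I fit anything. In solvent it is the matrix. In the body, the drug must pass through less than a millilitre of fluid, and absorption may be too slow to keep that below saturation. Past some loading, extra drug would simply stay in the ring. Scaling by solvent results or by the square root of loading would miss this entirely.

First, I'll plot the buffer runs together. If they overlap, and used rings remain mostly full after releasing far less than in solvent, I'll suspect a ceiling and pencil in equal delivery for higher loadings. I'll want a second worn loading to agree, because the overlap might reflect only the closed vessel.

Second, I'll fit the solvent data for each loading to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). The burst P0 needs sampling inside eight hours, A is the fast pool, and B = loading − P0 − A.

Third comes the decisive calibration. With the amounts frozen, I'll divide α and β by (1 + γ) and solve for the γ that gives the mean mass missing from used rings at removal. I must solve afresh at every loading. Slowing all the curves equally would leave them spread apart, even where real delivery is flat.

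Fourth, I'll regress γ on loading, trying a quadratic, and use it to slow the new strength's solvent curve. That strength has to lie inside the worn range.

Fifth, the slowed rates go into a population pharmacokinetic model with log-normal variability on γ and different absorption rates for the burst and sustained portions. I'll fit blood concentrations and each wearer's released amount simultaneously.

Finally, I'll drop one loading, refit and predict it, looking for errors within 10% in area under the curve and peak. The method rests on a single product, with saturation never directly measured, and peaks are its weak point. A different drug, polymer or ring size will mean estimating the ceiling again.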